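Dear student,

A hurried analyst examining beer from mould-infected malt would label one signal coumaroylserotonin, since its mass matches that common plant compound. The label would be wrong. The substance has the same atoms differently arranged, and an assay tuned to the familiar compound's fragments could miss it altogether.

Protein chemists can be equally hasty with aggregated synuclein. They count everything at the bottom of a sucrose gradient as fibres, although dense clusters of another kind can land there too. Both mistakes treat a shared property as an identity.

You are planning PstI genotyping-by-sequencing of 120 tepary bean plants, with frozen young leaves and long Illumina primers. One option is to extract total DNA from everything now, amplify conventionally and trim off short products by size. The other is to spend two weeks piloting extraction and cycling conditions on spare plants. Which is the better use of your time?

The first option judges unwanted material solely by length, which lumps together things with different causes. You would call a short peak primer dimer, just as the chemist calls a layer fibres. In common bean, though, a dominant 90 bp product is probably amplified from mitochondrial DNA through imperfect primer matches. Our parallels can be resolved by better separation, but here trimming cannot undo competition during PCR.

Choose the pilot, since tepary bean is only under suspicion. Compare total, mitochondrial, nuclear and chloroplast DNA with lambda DNA and water. A peak from just the first two points to mitochondria. In that case, wash ground leaf in 0.5% Triton X-100 buffer, spin for 10 minutes at 200 g, and extract the pellet. Amplify in two steps, at 95°C and 72°C, and scale up once untrimmed traces show the peak receding.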